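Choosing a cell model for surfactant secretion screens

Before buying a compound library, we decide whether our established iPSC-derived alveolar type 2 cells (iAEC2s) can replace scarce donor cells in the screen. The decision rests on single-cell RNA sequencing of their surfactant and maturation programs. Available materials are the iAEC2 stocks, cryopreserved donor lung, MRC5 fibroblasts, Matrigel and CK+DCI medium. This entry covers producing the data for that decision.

1. Keep fibroblasts out of the iAEC2 wells. Sharing feeders seems fair, but a week with MRC5 reduces SFTPC and produces a KRT17-positive transitional subset, which could make us reject a usable model.
2. About 21 days before capture, seed each insert with 5,000 primary AEC2s and 50,000 MRC5. Primary cells need this support in CK+DCI.
3. About seven days before capture, plate iAEC2s at 400 cells/µL of Matrigel. They grow faster, so the delay aligns confluence and limits drift. Feed all cultures on alternate days.
4. Capture everything together, including uncultured AEC2s from the same donors, because culture itself reduces maturation.
5. Collect live cells, with EPCAM selection for cocultures. Avoid SFTPC reporter gates, which conceal drifting cells.
6. Judge suitability from the feeder-free sample, scoring maturation within cell cycle phases because it falls with proliferation. Note that feeders and duration remain unequal.

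These timings are working values, and evidence for the fibroblast effect is narrow. For each new line, pilot growth rates and check SFTPC and KRT17 after a week of coculture.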